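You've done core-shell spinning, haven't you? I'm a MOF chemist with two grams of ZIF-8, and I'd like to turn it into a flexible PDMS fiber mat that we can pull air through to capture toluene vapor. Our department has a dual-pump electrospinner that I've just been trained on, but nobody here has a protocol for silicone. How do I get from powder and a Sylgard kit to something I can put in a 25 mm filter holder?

I'd spin a PDMS core inside a temporary PVP sheath, cure it, wash off the PVP, and attach the ZIF-8 last. Sylgard won't hold a fiber shape alone, and adding the MOF afterward keeps it accessible and stops residual imidazole from inhibiting the fiber cure. Keep it out of the sheath too. Powder there mostly washes away, and it may disturb the uncured core enough that normal-looking fibers merge into a nearly airtight film once the PVP is gone. That can happen with zinc oxide and is unproven for ZIF-8. You'll need a coaxial needle, and these starting settings will take some tuning.

- Mix Sylgard 184 at 10:1 and degas it. For the sheath, dissolve 1.3 MDa PVP at 10 to 12 wt% in ethanol.
- Start the sheath at 1 mL/h, then the core at 0.3 mL/h, using about 15 kV over 15 cm and humidity below 40%. Collect on nonstick foil for three to four hours, aiming for 200 µm or more.
- Cure at 80 °C overnight. Soak a scrap in ethanol first. If it disintegrates, the core was probably discontinuous, so raise its flow. If it becomes a sticky film, cure longer at 100 °C.
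- Wash the mat three times in ethanol and dry it on mesh. Check that air passes through before spending any MOF on it.
- Sonicate ZIF-8 in ethanol at 10 mg/mL and airbrush both faces in a hood, aiming for a 10 to 20% weight gain. About 200 mg is plenty for initial trials.
- Activate under vacuum at 100 °C overnight, punch 25 mm discs between sheets of paper, and mount them on the holder's support screen.

Start at 100 mL/min, checking pressure drop and weighing for powder loss. If it sheds, mist lightly with 0.5 to 1% mixed Sylgard in hexane and confirm that it cures. If the fibers keep fusing, electrospun PAN with ZIF-8 is much easier, provided silicone isn't essential.

Test your powder's toluene uptake first, because toluene enters ZIF-8's narrow windows slowly and one thin disc may break through almost immediately. Stacking discs and lowering the flow will help. Run an empty holder and a bare mat too, since both the seals and the PDMS can absorb toluene.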